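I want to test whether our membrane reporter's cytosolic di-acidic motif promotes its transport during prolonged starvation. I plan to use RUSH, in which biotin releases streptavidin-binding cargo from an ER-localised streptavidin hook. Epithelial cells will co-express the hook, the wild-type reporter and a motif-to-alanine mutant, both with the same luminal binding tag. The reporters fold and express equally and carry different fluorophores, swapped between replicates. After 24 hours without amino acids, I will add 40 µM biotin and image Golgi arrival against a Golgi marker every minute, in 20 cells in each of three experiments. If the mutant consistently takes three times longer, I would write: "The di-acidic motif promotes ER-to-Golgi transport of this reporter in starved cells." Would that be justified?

I need the delay to come from the motif, to reflect movement from ER to Golgi, and to occur in starved cells. Equal folding and expression deal with the obvious alternative that the mutant is simply held by quality control. The fluorophore swap covers differences in brightness, maturation and tag behaviour.

Could I be timing release from the hook instead? Both reporters have the same luminal tag, and the mutation is across the membrane from it. They also share a cell, so they see the same hook and the same biotin. Starvation might alter biotin uptake, but at 40 µM I expect a large excess, and any shared lag would shrink the ratio between arrival times rather than create one.

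Next I wonder about 24 hours without amino acids. Translation will fall, autophagy will rise, and ER exit sites may be remodelled. That could weaken the signal or slow both reporters, but the comparison is within each cell, so the general state of the pathway cannot explain a consistent difference. Reporter already sent to lysosomes might sit near the Golgi, but I am following arrival after biotin against a Golgi marker, and an acid-resistant fluorophore would favour opposite constructs after the swap.

Co-expression needs a moment too. If the reporters form mixed oligomers, the wild type should carry the mutant along and narrow the gap. If they compete for COPII, the gap could widen, but the wild type would be winning because of its motif. Likewise, the exposed motif might position the wild type near exit sites before release, which would still be a way of promoting transport. These possibilities affect how far the threefold figure generalises, and my sentence does not quote it.

One-minute frames should resolve a threefold difference in a process that takes minutes to tens of minutes. The three experiments are my independent replicates, and the premise is that the effect holds across them.

Do I need fed cells? I would if I were claiming that starvation creates or increases the dependence on the motif, but I am only saying that the motif works under this condition.

I will go ahead as planned, and if the mutant is consistently three times slower, the sentence is justified as written.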